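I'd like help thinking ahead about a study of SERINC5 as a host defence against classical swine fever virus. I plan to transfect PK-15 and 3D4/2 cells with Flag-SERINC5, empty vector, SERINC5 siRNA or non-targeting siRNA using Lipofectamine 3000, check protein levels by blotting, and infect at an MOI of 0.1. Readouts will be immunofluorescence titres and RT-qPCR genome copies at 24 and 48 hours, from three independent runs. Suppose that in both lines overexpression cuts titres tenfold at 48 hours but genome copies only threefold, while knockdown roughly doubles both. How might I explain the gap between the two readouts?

Genome counting tracks titre only when the fraction of RNA in infectious particles stays constant. That approximation suits comparable virus stocks, but infected cultures also contain replication intermediates, unpackaged genomes and inactivated virions. Here, infectivity per genome falls about threefold, or 0.5 log.

One risk is borrowing the retroviral explanation, in which SERINC5 enters virions at the plasma membrane and impairs fusion. Classical swine fever virus buds internally, so incorporation cannot be assumed. Another is assay resolution, since endpoint titres commonly vary by roughly 0.3 to 0.5 log. Agreement across runs and both lines makes noise less likely, although the gap's size remains approximate. Twofold knockdown effects are too small to show whether the readouts diverge there.

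The reciprocal results support SERINC5 restricting the virus. The likeliest explanation for the gap is that infectious output falls while RT-qPCR continues counting longer-lived, non-infectious RNA, possibly with an additional defect in assembly, release or particle infectivity. To separate these, measure RNA and titre in both cells and supernatants after one synchronised cycle. Fewer released genomes per intracellular genome would indicate impaired assembly or release, whereas lower titre per nuclease-protected supernatant genome would indicate less infectious particles.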